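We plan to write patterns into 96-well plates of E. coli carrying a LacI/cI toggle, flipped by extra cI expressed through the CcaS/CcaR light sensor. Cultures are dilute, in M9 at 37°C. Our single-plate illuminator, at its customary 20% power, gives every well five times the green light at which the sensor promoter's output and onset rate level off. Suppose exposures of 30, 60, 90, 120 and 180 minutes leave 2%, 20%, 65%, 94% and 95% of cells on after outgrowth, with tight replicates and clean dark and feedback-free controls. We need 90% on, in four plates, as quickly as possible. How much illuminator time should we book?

Our shortest tested exposure that clears 90% is 120 minutes, which makes eight hours for four plates, so the question is whether anything shortens that. The unused 80% of the power looks inviting. But light only drives the sensor promoter, and we already supply five times what it takes to max out both its output and its onset rate. After that, the cells need time to accumulate cI, repress lacI and dilute the existing LacI through growth. Extra photons speed none of this and could warm the wells.

We might instead rotate plates through brief exposures, hoping CcaS stays active between turns. Any lingering activity, though, has already had its chance to help in our series, and 30 minutes still flipped only 2%. Each plate would spend three quarters of its time unlit, with the sensor relaxing and cI being diluted before the toggle reached its threshold. Very rapid swapping might bridge those gaps, but we have no measurements supporting it, and it would mean hours of handling and cooling plates while keeping the patterns aligned.

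Could we trim the exposure? A straight line between 65% at 90 minutes and 94% at 120 crosses 90% at about 116 minutes. The curve probably crosses a little earlier, but we would save only minutes per plate and lose our margin. Going longer is equally unrewarding, since another hour buys one percentage point. Nor is there much reason to suspect that the score reflects leftover reporter, because it was taken after outgrowth and the feedback-free controls are clean. The dark controls exclude appreciable spontaneous flipping.

We'll book eight hours, plus the few minutes needed for changeovers, and give each plate 120 minutes at the usual 20% power. Because the last plate starts six hours after the first, we'll stagger the dilutions so that each goes in at the density we tested. With replicates this tight, we can be quite confident of exceeding 90% in all four.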